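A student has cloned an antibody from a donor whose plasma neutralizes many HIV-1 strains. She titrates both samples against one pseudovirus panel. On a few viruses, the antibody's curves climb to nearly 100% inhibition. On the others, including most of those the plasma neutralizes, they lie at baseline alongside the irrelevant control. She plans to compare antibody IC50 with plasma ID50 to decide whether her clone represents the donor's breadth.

Question 1: When would her comparison mislead?

It misleads when curves level off near or below 50%, because real inhibition can then be scored as resistance. Such panels need absolute IC20, checked against control antibodies.

Question 2: Does that apply here?

It does not. Her curves either approach complete inhibition or stay at baseline, so IC50 hides no partial activity.

Question 3: How should she proceed?

She should keep IC50, compare sensitivity calls, and calculate Spearman's correlation with ID50, tying resistant viruses as least potent. The narrow coverage is real, and this clone alone does not explain the donor's breadth.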